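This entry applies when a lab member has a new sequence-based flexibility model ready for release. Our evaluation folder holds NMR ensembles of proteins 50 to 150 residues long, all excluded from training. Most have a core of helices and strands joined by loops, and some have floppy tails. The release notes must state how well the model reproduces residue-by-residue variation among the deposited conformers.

These cores mix loops with regular structure, so a model can correlate with their variability simply by telling the two apart.

1. Fit conformers in sliding ten-residue windows, then average each residue's RMSD across its windows. This excludes rigid-body movement.
2. Convert PSIPRED calls into a baseline of 1 for helix, 2 for strand and 3 for coil. Observed assignments would give it information the model lacks.
3. Obtain per-protein Spearman correlations for the model, the baseline, a disorder predictor and DynaMine (as 1−S²). Average tied ranks, because the baseline has only three values.
4. Base the release decision on model-minus-baseline differences, reporting their median and a Wilcoxon signed-rank test. This step matters most, since adjusting for disorder still credits loop recognition.
5. Score CABSflex, started from one conformer per protein, to see what is attainable. Report the fractions reaching 0.6 (very good) and 0.7 (excellent). These marks rest on limited evidence, so check them against your simulations.
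6. Inspect strongly negative cases for disulfides or cofactors, which can alter flexibility.
7. Claim only ranking ability, because ensemble spread establishes neither amplitudes nor timescales.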